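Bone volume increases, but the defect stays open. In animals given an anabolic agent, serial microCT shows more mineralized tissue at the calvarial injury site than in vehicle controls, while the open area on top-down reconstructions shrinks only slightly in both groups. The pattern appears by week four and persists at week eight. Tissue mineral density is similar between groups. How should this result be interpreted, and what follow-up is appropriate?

The agent is most likely thickening bone where it already exists without driving it across the gap. Anabolics mainly stimulate osteoblasts on existing surfaces, whereas bridging also needs progenitors, vessels and something to grow on. In small mouse parietal defects, most new bone can lie along the dural surface, adding volume with little closure. Similar tissue mineral density suggests more bone of comparable mineralization. Report this as increased bone formation without improved closure.

The quickest check uses the scans you have. Register each to its earliest time point, center a cylinder covering the original defect plus at least 0.5 mm of flanking bone, and divide it into an inner core, outer ring and flank. Measure volume in each, inspect coronal slices, and measure thickness at a distant, uninjured site. Thick rims around an empty core support marginal apposition. Similar thickening far away indicates a general skeletal effect, and if the original region included intact bone, that alone could explain the gain. Keep the threshold fixed, then try a lower one in both groups to see whether thin bridges were missed.

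Because controls barely close either, the defect may be critical sized, typically about 4 to 5 mm in mice or 8 mm in rats, although smaller adult defects often stay open too. Dural injury or drill heat can also stall repair, so preserve the dura, irrigate continuously and use sharp trephines.

Follow with H&E and trichrome on coronal sections through the center. Using the cement line as the boundary, trace new bone separately at the outer surface, leading edge and dural surface to locate the gain. Rounded, capped edges with fibrous tissue between them indicate arrested repair, while extensive empty lacunae at the margins suggest thermal injury. In any remaining animals, give calcein and alizarin about seven and two days before harvest and keep those skulls undecalcified to see where bone is still forming.

If closure is the goal, longer treatment is unlikely to help much. Compare vehicle and agent with and without a collagen or mineralized scaffold, include BMP-2 on a collagen sponge as a positive control, and make residual open area the primary outcome.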